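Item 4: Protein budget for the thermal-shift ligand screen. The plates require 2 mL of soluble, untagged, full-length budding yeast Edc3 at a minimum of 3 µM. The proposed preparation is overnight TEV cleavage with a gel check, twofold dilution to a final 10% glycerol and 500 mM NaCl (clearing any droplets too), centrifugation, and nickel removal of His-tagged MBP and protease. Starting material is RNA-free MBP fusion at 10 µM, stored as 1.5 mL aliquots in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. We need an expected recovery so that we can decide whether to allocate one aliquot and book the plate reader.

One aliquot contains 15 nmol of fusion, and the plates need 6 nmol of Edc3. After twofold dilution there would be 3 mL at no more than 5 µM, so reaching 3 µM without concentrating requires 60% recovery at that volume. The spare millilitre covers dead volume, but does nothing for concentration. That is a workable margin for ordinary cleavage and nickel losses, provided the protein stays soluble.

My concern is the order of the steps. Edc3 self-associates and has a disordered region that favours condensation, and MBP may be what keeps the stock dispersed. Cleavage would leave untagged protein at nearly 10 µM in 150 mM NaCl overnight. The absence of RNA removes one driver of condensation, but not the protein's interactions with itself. Are those interactions sensitive to salt at all? The plan assumes so, but salt chiefly screens charges, and other contacts can survive it. Thinking further will not establish what holds these droplets together, and any that remain will be spun out.

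Here I have to rely on observed behaviour. Edc3 can stay condensed in salt or glycerol, even though arginine dissolves it, and it can condense below 1 µM. Older droplets can need more arginine. These observations are qualitative, but they lead me to expect a large loss to the pellet, which extra aliquots would repeat.

I would postpone booking and develop an arginine preparation from one aliquot. Cleave 200 µL and, within an hour of condensation, dilute portions twofold into arginine at pH 7.5, trying final levels of 0, 100, 250, 500 and 750 mM beside the original buffer. Measure the fraction of cleaved Edc3 surviving a spin by gel. Carry the lowest nearly fully effective level through the whole preparation, after verifying that cleavage and nickel capture tolerate it. A measured 2 mL at 3 µM then justifies booking.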